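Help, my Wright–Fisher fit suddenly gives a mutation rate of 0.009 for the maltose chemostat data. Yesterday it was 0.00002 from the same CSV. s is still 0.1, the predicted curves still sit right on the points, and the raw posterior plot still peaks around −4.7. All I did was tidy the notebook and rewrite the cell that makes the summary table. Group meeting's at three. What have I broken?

Your new summary cell is almost certainly undoing a base-10 log with the natural exponential: exp(−4.7) is 0.009, while 10^(−4.7) is 0.00002. The fit hasn't changed, and yesterday's conversion was right.

- Replace `np.exp(x)` with `np.power(10.0, x)` for the mutation rate.
- Make the same change for both interval limits.
- Use the same summary as yesterday. The median and quantiles convert directly, but the mean depends on whether you average before or after converting.

Rerun just that cell, check that it gives about 0.00002, and update any slides that use the table. Leave the full notebook restart until after group meeting, so you aren't waiting on a refit at three.

Call the rate provisional, since Wright–Fisher simplifies chemostat growth and can overestimate it severalfold at s near 0.1. Before publishing, check by fitting chemostat simulations with known rates.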